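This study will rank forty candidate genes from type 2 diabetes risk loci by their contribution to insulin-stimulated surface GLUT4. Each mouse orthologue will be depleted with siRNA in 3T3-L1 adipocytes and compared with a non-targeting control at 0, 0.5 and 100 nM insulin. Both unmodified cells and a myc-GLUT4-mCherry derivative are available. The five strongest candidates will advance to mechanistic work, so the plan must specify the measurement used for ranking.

The primary outcome will be endogenous surface GLUT4 in parental cells, stained live with LM048. Total GLUT4 will be measured alongside it, because reduced abundance also lowers surface staining. Tagged GLUT4 will not be used to exclude genes: in at least one 3T3-L1 line it largely misses knockdown effects, while passing checks of expression level, fractionation and Akt inhibitor sensitivity. Any secondary use of the reporter will require Rab10 and Trarg1 knockdowns to lower surface/total ratios equally in both lines, with important negatives retested in parental cells. The five genes will be chosen from the parental measurements.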